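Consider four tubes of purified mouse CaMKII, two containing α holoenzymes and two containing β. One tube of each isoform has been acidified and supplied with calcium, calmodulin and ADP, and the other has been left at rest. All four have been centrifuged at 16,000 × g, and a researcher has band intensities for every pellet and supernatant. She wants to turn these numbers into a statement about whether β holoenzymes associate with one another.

The β samples were spun at a force suited to α clusters. To see why that matters, work out what ends up in a pellet.

Let c be the fraction of kinase that clusters on induction. Let the spin collect a fraction r of clustered kinase and a fraction b of free holoenzymes. With pellet signal P and supernatant signal S, define F = P/(P + S). In this simple model, an aggregate-free resting sample gives

F(control) = b,

and an induced sample gives

F(induced) = cr + (1 − c)b.

Subtracting yields

F(induced) − F(control) = c(r − b).

The observed increase thus depends on recovery as well as clustering. At 16,000 × g, b is small, and r is substantial for α. For β, whose clusters are probably smaller or less dense, r is small too. The difference can then vanish into the noise even when c is appreciable, and no arithmetic on her existing bands will restore it. A harder spin raises r. It also raises b, but the control measures b directly.

The procedure follows from this.

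1. Remove pre-existing aggregates at the assay force, using 100,000 × g for 45 min at 4 °C.
2. Induce 0.5 µM kinase for 5 min at room temperature in low-salt buffer, pH 6.4, containing 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2.
3. To obtain b, prepare pH 7.4 controls with EGTA and no calcium, calmodulin or ADP.
4. **To raise r, spin equal volumes at 100,000 × g for 30 min at 4 °C.** Keep parallel reactions at 16,000 × g, including α as a positive control.
5. Report F(induced), F(control) and their ratio at each force.

If b approaches one, the difference disappears again, so recheck the stock and shorten the spin. Otherwise, expect a clear β increase at high force, though smaller than that of α. Since r is unknown, this establishes clustering without directly measuring c or cluster size.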